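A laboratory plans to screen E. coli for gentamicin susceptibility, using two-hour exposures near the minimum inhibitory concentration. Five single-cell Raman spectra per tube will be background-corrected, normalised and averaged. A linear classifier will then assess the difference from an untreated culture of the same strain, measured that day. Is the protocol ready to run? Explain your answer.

Model answer: Variation in overall brightness is the obvious concern, but normalisation deals with it. The weightier assumption is that one summary represents every individual. Where responses differ, null ones dilute the summary and contrary ones subtract from it. Thus a whole-life survival test can miss a diet that protects young nematodes, because later deaths offset the early advantage.

Here, some susceptible cells gain nucleic-acid intensity at the expense of protein intensity, some show the reverse, and some do not change. The average drifts towards "untreated", inviting false reports of resistance. A linear classifier would struggle even without averaging, since responders lie on both sides of the controls.

The analysis must therefore change. Subtract the matched control mean from each cell. Train a radial-kernel support vector machine on untreated and inhibited susceptible cells, tuning it within training folds and validating on withheld days. Classify the five treated cells individually and report their majority vote.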